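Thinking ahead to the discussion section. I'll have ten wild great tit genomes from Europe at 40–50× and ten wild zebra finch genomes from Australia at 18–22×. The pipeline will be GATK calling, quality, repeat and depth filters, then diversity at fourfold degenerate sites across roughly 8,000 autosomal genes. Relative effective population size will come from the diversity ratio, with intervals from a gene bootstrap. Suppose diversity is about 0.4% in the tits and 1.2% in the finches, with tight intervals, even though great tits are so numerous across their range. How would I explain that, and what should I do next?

The obvious reading is that zebra finches have had about three times the long-term effective population size of great tits. Since diversity is roughly 4Neμ, a higher finch mutation rate could mimic that, and the gene bootstrap would not reveal it. However, the per-generation rate would have to be threefold higher, which is implausible for two small, short-lived songbirds. A modest difference would shift the ratio without erasing it. Both depths are ample, and the lower finch coverage would, if anything, miss heterozygotes.

The population size reading holds. Assuming roughly 5 × 10⁻⁹ mutations per site per generation, the sizes are about 200,000 and 600,000. Today's abundance is no contradiction, because diversity reflects something like a harmonic mean over hundreds of thousands of generations, dominated by periods of small size. European great tits plausibly contracted during glaciations and expanded too recently for diversity to catch up. Next I'll run PSMC or MSMC and examine the site frequency spectra, looking for a smaller historical tit population followed by growth.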